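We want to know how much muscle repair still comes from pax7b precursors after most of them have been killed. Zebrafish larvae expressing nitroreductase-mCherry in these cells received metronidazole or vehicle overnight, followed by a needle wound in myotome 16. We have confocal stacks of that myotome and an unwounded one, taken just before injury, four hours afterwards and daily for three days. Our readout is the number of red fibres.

Start from the ways a fibre can become red. Fusion before wounding gives P fibres, already labelled at baseline. Fusion during repair gives F fibres, which gain lasting label from about one to two days, as timed in vehicle larvae.

Ablation adds a third route. Dying precursors release mCherry, which apparently enters injured fibres. These U fibres redden within hours and then fade, without any fusion. After discarding fast-moving, debris-laden phagocytes, the red count at time t is therefore:

R(t) = P(t) + U(t) + F(t).

Subtracting baseline label leaves U + F, which overstates repair. Controls cannot supply U, because it requires both ablation and injury, and each control lacks at least one.

U must therefore come from individual histories. Match fibres across stacks, and assign to U those that redden early, only at ablated wounds, and fade. Report F = R − P − U alongside the exclusions.

Uptake is inferred and its extent is unknown, but a few fibres matter when F is small. To check doubtful cases, film further larvae every ten minutes and look for a mononucleate cell merging as label spreads.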